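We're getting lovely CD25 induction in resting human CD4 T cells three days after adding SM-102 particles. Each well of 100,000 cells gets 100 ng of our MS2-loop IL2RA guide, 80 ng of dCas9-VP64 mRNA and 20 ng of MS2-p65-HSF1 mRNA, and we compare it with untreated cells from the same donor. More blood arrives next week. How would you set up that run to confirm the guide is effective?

Use that run to titrate MS2-p65-HSF1, because an excess can induce CD25 without targeting, leaving your guide unproven. Your 20 ng is roughly thirtyfold above the starting point of 0.6 ng (0.8 : 0.00625 : 1 by mass, dCas9-VP64 : MS2-p65-HSF1 : guide). Package the RNAs separately, leave your other two amounts unchanged, and span 0.1 to 100 ng, plus zero. Match every condition with a scrambled MS2-loop guide, and subtract its percent positive. Judge your guide at the smallest dose that gives almost the largest difference while scrambled wells still look nearly untreated.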